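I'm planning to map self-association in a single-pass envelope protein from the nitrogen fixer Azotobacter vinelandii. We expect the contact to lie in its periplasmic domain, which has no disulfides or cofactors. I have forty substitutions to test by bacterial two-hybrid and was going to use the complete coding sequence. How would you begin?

Compare two formats before cloning all forty. In E. coli MreC, complete fusions stay positive for some mutants whose isolated domains lose signal. Your protein may or may not share that behaviour.

Spot wild type and a handful of likely contact mutants both intact and as anchorless cytoplasmic domains. If the same mutants fail in each, keep your original design. If wild type works both ways and some mutants fail only as domains, screen all forty as domains. Because degradation or misfolding can also erase colour, immunoblot the negatives and retest them by full-length crosslinking.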